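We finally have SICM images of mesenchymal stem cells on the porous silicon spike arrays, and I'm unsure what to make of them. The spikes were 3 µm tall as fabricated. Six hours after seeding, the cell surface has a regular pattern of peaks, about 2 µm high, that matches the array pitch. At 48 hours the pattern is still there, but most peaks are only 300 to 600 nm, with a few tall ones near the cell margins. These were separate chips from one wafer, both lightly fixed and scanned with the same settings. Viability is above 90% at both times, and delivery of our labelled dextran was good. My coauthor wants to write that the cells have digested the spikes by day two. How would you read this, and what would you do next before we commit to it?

I wouldn't write "digested" yet. SICM maps the top of the cell, so a peak shows only how far a spike lifts the membrane above its surroundings. I see four explanations, which may overlap:

1. The spikes have dissolved in the medium. This is my best bet for much of the drop, since porous silicon can erode substantially in two days without cells.
2. The cells now cover the spikes more deeply. Tall peaks at the thin margins fit this and suggest that some spikes survive.
3. The spikes have bent or broken, or the chips differed initially.
4. The membrane has settled around intact spikes whose protruding tips go undetected. Sharp, near-vertical spikes can block too little current to stop a vertical pipette.

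Viability and dextran delivery don't distinguish these.

First, compare peak heights above the chip floor, using unflattened data. Flat bare areas wouldn't prove dissolution, so check whether your settings detect spikes on an unused chip, with enough hop height to clear 3 µm. If not, tilting the pipette and its hopping axis may reveal them.

Then run chips with and without cells for 0, 6, 24 and 48 hours, three per condition, and measure the spikes by tilted SEM. Use FIB-SEM sections beneath cells, or strip the cells with mild detergent, avoiding bleach and alkali, which attack porous silicon. Process promptly, because dissolution continues in PBS after fixation.

Only greater loss beneath cells would support a cellular role. For now, write that "apical protrusions measured by SICM decreased in height between 6 and 48 hours."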